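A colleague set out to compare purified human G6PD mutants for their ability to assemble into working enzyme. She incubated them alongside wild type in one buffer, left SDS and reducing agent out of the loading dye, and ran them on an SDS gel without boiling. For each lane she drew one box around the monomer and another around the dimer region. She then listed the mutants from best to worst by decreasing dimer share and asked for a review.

The list may have the worst mutants at its head. Monomers are indeed inactive, but healthy G6PD largely dissociates during such a run, leaving only about 30% dimer. Losing structural NADP+ binding yields a distorted dimer that holds together, travels more slowly and works poorly. A single large box counts that species as successful assembly.

She should redo the densitometry with four boxes per lane: the monomer and the upper, middle and lower bands near 116 kDa. Each fraction is one background-corrected intensity divided by the total of all four. With at least three independent runs, she can compare each fraction with wild type by one-way ANOVA and Dunnett's test. More upper dimer together with less monomer should be reported as a probable defect. Mutants that look normal remain tied, since this gel misses most milder defects.

The pattern has not held in every laboratory. She should test it by measuring activity and size-exclusion profiles for the flagged mutants, and verify that boiling with SDS and reductant removes the mobility difference.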